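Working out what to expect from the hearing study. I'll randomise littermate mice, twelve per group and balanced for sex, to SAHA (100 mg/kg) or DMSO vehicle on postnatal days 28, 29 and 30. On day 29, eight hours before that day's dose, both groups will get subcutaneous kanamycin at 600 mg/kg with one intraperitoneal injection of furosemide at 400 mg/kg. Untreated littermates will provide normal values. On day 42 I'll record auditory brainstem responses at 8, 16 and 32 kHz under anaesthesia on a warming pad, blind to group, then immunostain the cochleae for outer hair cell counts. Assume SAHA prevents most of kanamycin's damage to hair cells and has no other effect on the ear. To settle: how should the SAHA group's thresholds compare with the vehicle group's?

Furosemide is itself ototoxic, so it could in principle leave a hearing loss that SAHA cannot prevent. It inhibits ion transport in the stria vascularis, lowering the endocochlear potential within minutes. After a single dose, however, that potential largely recovers over hours and the swelling over days, whereas testing comes thirteen days later. Masking protection would require tens of decibels of permanent loss from furosemide alone, which is unlikely. Both groups also receive the same dose.

Timing is the other consideration, since SAHA clears within hours and is given roughly sixteen hours before and eight hours after kanamycin. Kanamycin persists in hair cells, though, and their death unfolds over a day or more. Any mismatch is already covered by the assumption that protection occurs.

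The SAHA group should therefore have clearly lower thresholds than the vehicle group. Extensive outer hair cell loss should raise vehicle thresholds by roughly 30–50 dB or more, probably most at 16 and 32 kHz. SAHA-treated mice should lie much nearer their untreated littermates, perhaps with a small residual high-frequency shift, and should have correspondingly higher outer hair cell counts.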